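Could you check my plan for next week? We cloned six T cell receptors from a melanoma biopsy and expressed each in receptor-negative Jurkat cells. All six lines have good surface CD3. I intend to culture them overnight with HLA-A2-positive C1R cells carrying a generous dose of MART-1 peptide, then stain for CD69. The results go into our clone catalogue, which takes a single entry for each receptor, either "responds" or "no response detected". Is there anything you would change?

CD69 appears after a receptor signals and builds towards a plateau over the following hours. By morning, a weak receptor may have produced as much as a strong one. That causes trouble when the aim is to compare sensitivity, and such cultures should be stopped at about 4 hours. Your catalogue only asks whether each receptor responds, so giving weak receptors time does no harm. Keep the overnight incubation.

For each line, mix 100,000 Jurkat cells with 50,000 peptide-loaded C1R cells in triplicate. Set up matching wells with vehicle-treated C1R cells to establish background. Include the receptor-negative parent to show that activation needs the introduced receptor, and put each line on plate-bound anti-CD3 to show that it can signal.

The next morning, stain for viability, CD3, CD20 and CD69, and examine the live, CD20-negative cells. Enter "responds" where peptide raises CD69 clearly above both negative controls. Enter "no response detected" where it does not, provided anti-CD3 worked. Repeat any line whose positive control failed.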